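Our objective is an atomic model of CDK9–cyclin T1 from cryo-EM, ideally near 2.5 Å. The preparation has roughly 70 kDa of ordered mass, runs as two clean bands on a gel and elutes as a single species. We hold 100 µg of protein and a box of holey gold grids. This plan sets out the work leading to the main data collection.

Because related complexes can freeze almost entirely in one orientation, optimising ice alone may leave the map blurred along one axis. From the first session, we will supplement 0.4 mg/mL protein with 200 µM lysine-rich additive peptide (21 residues, resembling the cyclin B1 amino terminus). Evidence for it is sparse, so unsupplemented grids will serve as controls. At least 500 movies per condition will undergo 3D refinement. Collection will require wide angular coverage, reasonably even directional resolution and unsmeared features. Tilting remains a fallback because it restores views incompletely.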